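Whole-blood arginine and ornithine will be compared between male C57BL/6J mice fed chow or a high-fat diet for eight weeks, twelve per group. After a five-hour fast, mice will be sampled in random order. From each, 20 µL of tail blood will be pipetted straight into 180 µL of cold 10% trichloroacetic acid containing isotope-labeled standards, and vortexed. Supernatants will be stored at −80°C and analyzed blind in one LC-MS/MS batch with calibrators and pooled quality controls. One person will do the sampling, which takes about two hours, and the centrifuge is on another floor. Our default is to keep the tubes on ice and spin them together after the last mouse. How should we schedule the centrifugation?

The first tube will wait about two hours and the last only minutes, so I need to know whether anything can change during that wait.

My obvious concern is arginase, which could turn arginine into ornithine in drawn blood and distort both measurements. But the blood goes straight into acid and is vortexed. Adding 20 µL to 180 µL leaves 9% trichloroacetic acid, far more than that blood can buffer. This lyses the cells and denatures their enzymes, and arginase also needs bound manganese and a much higher pH. The reaction stops at mixing, so removing the precipitate sooner adds nothing.

Could the pellet release amino acids? Hemoglobin contains plenty of arginine compared with the free pool, so even slight digestion might matter. However, the proteases are precipitated too, and releasing a free residue chemically requires peptide bond cleavage, which takes strong acid and prolonged heating. I expect a negligible contribution from two hours on ice. Free arginine and ornithine are themselves stable in cold acid.

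Then I consider trapping in the precipitate, perhaps different with fattier blood. Both analytes are small, very soluble cations at this pH, and their labeled standards are present from the start to track recovery and ion suppression.

The fast also lengthens over the session, but centrifuging cannot alter that, and random order guards against systematic alignment with diet. Spinning in batches would actually send the only sampler to another floor repeatedly, stretching the session and widening the spread in fasting time.

I find nothing that earlier spins would fix. I'll keep the vortexed tubes on ice, spin them together after the last mouse, and freeze the supernatants at −80°C as planned.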